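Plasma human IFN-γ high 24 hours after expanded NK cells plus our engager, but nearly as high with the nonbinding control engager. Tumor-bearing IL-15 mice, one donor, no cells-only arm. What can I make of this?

Most of the IFN-γ is probably independent of target binding. My best bet is that the cells are still activated from expansion, with the host's IL-15 and perhaps the tumor itself adding to it. The other main possibility is that both constructs activate them, if the control retains its NK-binding arm or a functional Fc, particularly if it contains aggregates or endotoxin. Without a cells-only arm you can't separate these. You also can't conclude that the engager failed, because plasma levels can hide a local response.

The quickest check is an overnight culture of the same donor's cells with no construct, control or engager, each with and without tumor cells. Measure IFN-γ, plus CD107a at four hours in parallel wells. Activation by both constructs without targets implicates the reagents, so check size exclusion profiles and endotoxin. If they are clean, suspect the shared NK-binding arm or Fc. Also rerun leftover plasma at several dilutions, since assay saturation can flatten a real difference.

Next time, compare cells alone, cells plus control and cells plus engager, ideally with two or three donors. If the cells went in straight from expansion, try washing them and culturing without cytokines for the final two to four days. This lets activation subside and can cut background IFN-γ, but confirm that they still kill with your engager. Add tumor-free recipients if you need to separate IL-15 from tumor stimulation. Sample at baseline and around 6, 24 and 72 hours, staggering bleeds. If background stays high, lower the cell dose and judge specificity by tumor burden and NK activation within the tumor.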